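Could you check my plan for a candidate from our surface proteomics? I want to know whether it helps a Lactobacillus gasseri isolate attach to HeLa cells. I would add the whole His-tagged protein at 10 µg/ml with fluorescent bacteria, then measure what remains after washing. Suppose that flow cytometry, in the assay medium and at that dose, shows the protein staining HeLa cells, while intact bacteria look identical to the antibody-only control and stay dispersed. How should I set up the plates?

Set them up as an ordinary competition assay. The design goes wrong when an added protein grips both the bacteria and the host cells, since it can then tie them together and push adhesion up. Even faint bacterial binding would matter, and would call for a fragment that binds only the host. In the case you describe, however, the protein leaves intact bacteria unstained under the very conditions you will use, although the tag is detectable on HeLa cells. It has no hold on the bacteria with which to form a bridge.

1. Prepare replicate wells with no added protein, with your candidate at 10 µg/ml, and with bovine serum albumin at 10 µg/ml.
2. Add the labeled bacteria at an OD600 of about 0.5 and incubate for one hour.
3. Wash three times with phosphate-buffered saline and read the fluorescence.

A drop relative to albumin supports your candidate. Other adhesins might use the same host sites, so follow a drop with deletion and complementation if you can. Go ahead with the whole protein as your competitor.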